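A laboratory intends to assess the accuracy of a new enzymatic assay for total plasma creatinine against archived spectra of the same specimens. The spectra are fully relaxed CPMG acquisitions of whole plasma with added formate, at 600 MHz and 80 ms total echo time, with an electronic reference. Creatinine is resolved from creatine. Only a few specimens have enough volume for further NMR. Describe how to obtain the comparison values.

Model answer: Interference from creatine is the obvious concern, but the peaks are resolved. The deeper difficulty is that the benchmark detects molecules according to their mobility, while the assay is meant to count them all. Transient attachment to a macromolecule shortens the life of a small molecule's signal. Under fast exchange, this reduces the filtered area and increases the linewidth together.

Plasma protein will accordingly make the archived creatinine read low, and a sound assay could be rejected for apparent positive bias.

The existing spectra can still yield totals, since each peak's broadening measures its loss. Calculate visible concentrations, including dilution. Next, acquire a well-shimmed protein-free standard of creatinine and formate, reproducing the original buffer, temperature and apodization. From each specimen's creatinine width at half height, deduct the standard's creatinine width. Deduct also the specimen-minus-standard width of formate, which is unbound and accounts for shimming. Multiply the visible concentration by approximately 1 + 0.567 × the remaining Hz, an empirical calibration for these acquisition settings.

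Verify the estimates by methanol extraction of the few larger specimens. Agreement is generally within about 10%, so smaller discrepancies should not be blamed on the new assay.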